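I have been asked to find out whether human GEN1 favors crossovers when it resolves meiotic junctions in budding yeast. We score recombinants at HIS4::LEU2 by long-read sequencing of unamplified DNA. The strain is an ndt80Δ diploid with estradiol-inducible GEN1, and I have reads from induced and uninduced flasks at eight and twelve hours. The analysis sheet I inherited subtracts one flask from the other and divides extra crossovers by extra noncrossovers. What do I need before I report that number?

A quick subtraction could make me call GEN1 crossover-specific even if it has no preference. These arrested cells keep breaking their DNA, and the resulting young intermediates keep becoming noncrossovers. GEN1 probably cuts some of them, so the induced flask loses part of the background that I would be subtracting. Sequencing counts the same distorted pool that a blot would.

I need a new experiment in which that background has ended before GEN1 appears.

1. I will add REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, so that rapamycin pulls a protein required for breakage out of the nucleus. Sgs1 stays, because crossover-designated junctions need it to form efficiently.
2. When Zip1 staining shows full synapsis in 80–85% of cells, around seven hours, I will split the culture between 1 µg/mL rapamycin and vehicle.
3. I will wait about an hour, having checked in a pilot that breaks fade by then.
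4. I will sample, divide each flask between 4 µM β-estradiol and vehicle, and collect through twelve hours.
5. I will score products as fractions of reads spanning the hotspot. Junctions still need psoralen crosslinking and an XhoI blot, with two-dimensional gels to confirm that they are mostly interhomolog double junctions and vanish as products appear.
6. In the flask given both drugs, I will divide the crossover gain since induction by the noncrossover gain since induction.

The rapamycin-only flask decides whether I can trust the answer. Its junctions and both products must level off, while noncrossovers keep climbing in the drug-free flask. Otherwise, I will check depletion and induce later.

A ratio near one would mean little or no bias. Inducing Cdc5 in a mus81Δ version should confirm that my readout can detect a real crossover preference. With one hotspot and duplicate cultures, I will leave small differences uninterpreted, and I will describe cutting of young intermediates as an inference.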